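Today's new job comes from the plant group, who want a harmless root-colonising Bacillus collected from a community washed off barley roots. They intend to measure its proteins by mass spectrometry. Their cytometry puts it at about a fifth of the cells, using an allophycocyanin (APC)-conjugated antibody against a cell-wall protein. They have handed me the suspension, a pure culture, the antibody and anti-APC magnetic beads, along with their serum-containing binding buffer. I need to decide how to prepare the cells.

Simply capturing and rinsing could give me proteins from several species, because root neighbours may be stuck to the Bacillus. Antibody specificity cannot prevent that.

I will attach antibody and beads, wash at 13,000 × g for 5 minutes and remove every drop I can, since serum inhibits trypsin. Then comes the important addition, about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Only afterwards will I load the column, wash three times and elute off the magnet.

This can shed neighbours without sacrificing fluorescence or capture, but I only know that for one Lactobacillus antigen. Mine might be cleaved. I will therefore leave half a labelled sample untreated, compare eluates and flow-throughs with pure-culture gates, and check the cell outlines by fluorescence microscopy. I want fewer dark events at similar recovery, and will digest more briefly if yield slips. Plating and sequencing will look for contaminants hidden in bright clumps.

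Trypsin probably trims surface proteins too. I will wash the final cells in protein-free buffer and submit an identically treated pure culture.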